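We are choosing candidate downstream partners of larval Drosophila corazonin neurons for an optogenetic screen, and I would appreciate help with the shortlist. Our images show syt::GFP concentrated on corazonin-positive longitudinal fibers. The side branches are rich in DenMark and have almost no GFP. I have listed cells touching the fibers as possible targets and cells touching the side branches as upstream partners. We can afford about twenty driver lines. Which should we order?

Keep the side-branch contacts as possible targets, and test those branches with nsyb::GFP before ordering. In peptidergic cells, syt::GFP may largely report dense-core vesicles. Its strong signal on corazonin-filled fibers gives no assurance that it detects clear-vesicle synapses, so your list could exclude the partners reached by a classical transmitter.

Begin with membrane-marked single-cell clones to separate overlapping processes. Compare both vesicle reporters, corazonin staining and DenMark in every region. Dscam17.1::GFP is an acceptable substitute for DenMark, but GFP::shal2 can miss delicate branches.

Then judge input, synaptic output and peptide release independently:

- Where dendritic label and nsyb::GFP occur without peptide, contacts could be upstream, downstream or both.
- Where all markers coincide, allow for peptide release too.
- Where peptide-rich varicosities lack dendritic label, release is often non-synaptic, so targets need not touch them.
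- Where only dendritic label remains after testing both reporters, treat contacts as probably upstream.
- Where primary neurites show a faint continuous haze, assume transport is likely.

Confirm any region that changes your shortlist by serial-section immunogold electron microscopy. An active-zone reporter can help you prioritize, although it needs validating in these cells. Accept clustered clear vesicles or a dense bar opposite a postsynaptic thickening, as T-bars may be uncommon. Include the thin segments between varicosities, or you could miss a substantial minority of synapses. If anti-corazonin fails on sections, express a peptide with a proven antibody whose native projections you can distinguish. Use 0.4% tannic acid for 30 minutes before fixation to preserve exocytosis.

Do not demote a branch because you identify few synapses, since peptide labeling misses many peptide-poor profiles. Equally, do not assume it is mixed, because the reporter bias is inferred from one cell class. Spread your twenty lines across the regions where your checks support output.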